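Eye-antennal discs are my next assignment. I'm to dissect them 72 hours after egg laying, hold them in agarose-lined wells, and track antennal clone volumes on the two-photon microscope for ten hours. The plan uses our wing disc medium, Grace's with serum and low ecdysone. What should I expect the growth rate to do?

I'm carrying a recipe over to a younger stage and relying on it for hours. Once an organ leaves the animal, nobody takes out its chemical rubbish, and lingering inhibitors may curb growth while appearances stay normal. Young wing discs can slow in this medium, probably through adenosine that the larva would have degraded. I suspect that my rates will sag too, making the antenna seem to finish growing early, but I don't know that for this disc.

To find out, I'll divide siblings at dissection between vehicle and adenosine deaminase, starting at 8.3 ng/ml. That dose comes from qualitative wing disc experience and may need titrating. I'll compare late volume growth and mitoses, with unimaged controls. If the enzyme keeps growth going, I'll adopt it, and I won't blame insulin or an inherent limit until I've tried it.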